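A retinal physiologist would naturally assume that the standard three glutamate blockers silence all rod and cone signals. I've been reading that the pathway reporting darkness can keep working, probably because one receptor type is incompletely blocked. The leftover response may then be credited to another light sensor. My takeaway is that a block's reputation says little about how much gets through.

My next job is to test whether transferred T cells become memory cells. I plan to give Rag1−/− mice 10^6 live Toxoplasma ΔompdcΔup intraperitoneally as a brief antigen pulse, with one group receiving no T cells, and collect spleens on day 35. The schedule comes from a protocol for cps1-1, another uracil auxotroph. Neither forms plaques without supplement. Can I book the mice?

I'm taking a block on trust too. Removing the conspicuous response can leave a quiet, sustained one that adds up. Uracil dependence is my drug cocktail, and division too slow to make plaques is my leftover signal, probably fed by the mouse's own uracil. Without T cells, this dose expands around tenfold in twelve days and kills between days 14 and 21. I'd lose my controls, and I can't assume that antigen exposure would be brief in the recipients either.

So I won't book yet. A strain can stay auxotrophic and still replicate in vivo, and cps1-1's reported safety doesn't transfer. I'll titrate both on fibroblasts, from zero through 0.25–512 µM uracil, reading parasites per vacuole at 32 hours. I expect thresholds near 1 µM for mine and 32 µM for cps1-1. If so, I'll switch, and first pilot the full five weeks with wild-type controls, humane endpoints and parasite counts through day 12.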